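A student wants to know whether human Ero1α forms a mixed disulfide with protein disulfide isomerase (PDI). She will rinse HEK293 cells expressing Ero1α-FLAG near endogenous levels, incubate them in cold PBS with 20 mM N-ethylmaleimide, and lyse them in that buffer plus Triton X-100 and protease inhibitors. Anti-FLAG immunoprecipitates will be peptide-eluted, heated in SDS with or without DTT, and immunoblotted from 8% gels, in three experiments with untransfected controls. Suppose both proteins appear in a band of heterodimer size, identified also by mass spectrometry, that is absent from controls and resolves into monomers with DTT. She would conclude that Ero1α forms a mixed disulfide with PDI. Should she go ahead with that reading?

With a mixed disulfide, the main worry is that the bond formed during handling. Here, membrane-permeant N-ethylmaleimide reaches intact, chilled cells at 20 mM and remains present during lysis, so accessible thiols should be blocked before compartments mix. Rinsing first removes medium components that would consume it. Peroxides in Triton could oxidise cysteines, but few reactive ones should remain by then. Alkylation is not instantaneous and may shift the amount of complex captured, but she is claiming its existence rather than its abundance.

N-ethylmaleimide can also modify amines, including lysines in the FLAG epitope. That could reduce recovery, but would not create a reducible link, since the reagent has only one maleimide group. Heating in SDS could expose buried thiols and permit some exchange, although this is an unlikely source of a discrete, reproducible heterodimer after alkylation in both cells and lysate.

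The immunoprecipitation brings its own candidate artefact, because unreduced antibody runs at roughly 150 kDa, not far from the roughly 120 kDa expected for the complex, and its heavy chain runs near PDI after reduction. Peptide elution limits antibody release, however, and the untransfected controls and mass spectrometry address the band's identity. Expression near endogenous levels also makes forced pairing less likely.

Could two separate homodimers migrate together, given the proteins' similar sizes? That would require a disulfide-linked PDI dimer to copurify with Ero1α and coincide with an Ero1α species on the gel, which is a much more strained explanation. A noncovalent complex should separate in hot SDS without DTT, and internal disulfides alone would not double either protein's apparent mass.

She should go ahead with that reading as planned. I am confident that the risk of a handling artefact is small, and that this outcome would support a mixed disulfide between Ero1α and PDI in these cells.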